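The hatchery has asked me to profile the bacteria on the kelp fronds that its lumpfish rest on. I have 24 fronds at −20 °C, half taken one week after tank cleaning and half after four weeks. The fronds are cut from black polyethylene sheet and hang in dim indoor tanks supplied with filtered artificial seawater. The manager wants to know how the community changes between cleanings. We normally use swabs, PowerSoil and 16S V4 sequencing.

Profiles like these arise when DNA from a surface is extracted, a stretch of the 16S gene is amplified, and the resulting reads are assigned to taxa. Chloroplasts carry that gene too. On real seaweed, swabbing damages host cells and brings their DNA along, and a bead-beating kit can worsen the carryover. There I would shake the tissue in a detergent–enzyme wash, clear the debris slowly and pellet the bacteria for bead-free extraction.

These fronds are polyethylene. They have no host cells to rupture and no alginate to inhibit PCR, so our usual procedure suits them.

1. I will match each frond to its tank and collection date, then randomize the processing order so that extraction batch does not track time since cleaning.
2. I will thaw each one briefly and rinse it with sterile artificial seawater to remove loose material.
3. I will swab the same measured area at the same position on each frond, pressing firmly and rotating the tip to lift the attached film.
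4. I will put the tips straight into PowerSoil bead tubes and follow the kit instructions. Bead beating helps here because it opens tough bacterial walls.
5. I will carry an unused swab and a reagent blank through each batch, since the younger films may contain little DNA.
6. I will quantify the extracts, amplify V4 alongside positive and no-template controls, check the products on a gel, and pool the indexed libraries for sequencing.
7. I will denoise the reads, assign taxonomy, inspect the blanks and apply our routine filter for nontarget sequences.
8. I will compare diversity and composition between the two ages, accounting for sequencing depth and for fronds that shared a tank.

Everything I need is already on the shelf, so I can start swabbing tomorrow.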